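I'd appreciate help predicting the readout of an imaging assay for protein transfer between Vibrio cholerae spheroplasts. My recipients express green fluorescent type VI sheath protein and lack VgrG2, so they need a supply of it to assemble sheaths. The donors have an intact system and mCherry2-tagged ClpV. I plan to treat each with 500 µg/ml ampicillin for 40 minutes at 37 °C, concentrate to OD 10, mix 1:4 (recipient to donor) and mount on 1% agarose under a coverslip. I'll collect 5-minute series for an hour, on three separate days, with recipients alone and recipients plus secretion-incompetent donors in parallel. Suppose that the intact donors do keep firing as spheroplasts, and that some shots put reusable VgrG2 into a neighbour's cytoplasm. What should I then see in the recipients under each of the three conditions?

With intact donors, some recipients touching a donor should begin assembling green sheaths that extend, contract and disassemble. Recipients alone should show diffuse green fluorescence with essentially no sheath assembly, and those mixed with secretion-incompetent donors should look the same.

The recipients have every component except VgrG2, which is needed in the spike around which the baseplate assembles. Only a few copies are required per structure, so a successful shot can supply enough to start a sheath from the recipient's own fluorescent subunits. The 1:4 ratio and dense packing give most recipients a donor neighbour, but only some shots will land in the cytoplasm. Expect occasional sheaths, often one at a time, in a minority of recipients during any 5-minute series, with more events collected over the hour. They may be unusually long because spheroplasts are large. Recipients with no donor contact should stay diffuse, and secretion-incompetent donors cannot deliver VgrG2 even though they make it.

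Could crowded spheroplasts instead fuse and share VgrG2? That is very unlikely here. They still have outer and inner membranes, both of which would have to merge, and fusion generally needs a treatment such as polyethylene glycol. Your design would also expose it. Fusion would mix ClpV-mCherry2 and green sheath protein in one cell, and it would rescue recipients just as well with secretion-incompetent donors at the same density.

Score the fraction of green, mCherry-negative cells that assemble a sheath in each condition on each day. Assembly beside intact donors, with essentially none in either control, is the signature of VgrG2 being delivered by type VI secretion and reused.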